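A viability count is meant to show whether frozen beads of cartilage have survived thawing. Direct transfer into serum-free medium can kill their outermost cells, probably through osmotic shock. The living interior keeps the count high, although the dead surfaces make poor joints when the beads fuse.

Cells on fluorescent gelatin digest holes both beneath themselves and farther away, the latter probably by releasing enzymes. Distant digestion can change far more than local digestion, and a total count understates that change.

In both cases, a part that changes little muffles one that changes greatly.

**Exercise**

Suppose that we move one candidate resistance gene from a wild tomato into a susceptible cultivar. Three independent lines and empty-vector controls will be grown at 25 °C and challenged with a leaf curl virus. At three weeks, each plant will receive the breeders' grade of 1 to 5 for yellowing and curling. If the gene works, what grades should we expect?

**Solution**

The grade merges two responses that need not move together, so either can mask the other. A persistent symptom corresponds to the living interior or the local holes, and a suppressed one to the dead surface or the distant holes. The lines could therefore grade close to controls despite having a useful gene. Here the parts share a leaf, so we must separate them by symptom instead of position.

In Arabidopsis, one transferred gene can cut viral DNA tenfold or more and suppress yellowing while barely altering curling. In tomato this is only a suspicion, which separate scores will test. Grade each symptom from 1 to 5, blind, against mock-inoculated plants of the same line. Compare about ten plants per line with controls, and measure viral DNA in young leaves by qPCR. Accept resistance if independent lines reproducibly have less virus and at least one milder symptom, even if they look worse than the wild donor.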